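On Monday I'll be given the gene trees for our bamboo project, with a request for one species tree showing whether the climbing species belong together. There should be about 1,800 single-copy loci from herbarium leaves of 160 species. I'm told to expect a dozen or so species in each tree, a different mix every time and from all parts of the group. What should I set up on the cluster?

Twelve out of 160 means over 90% missing, all scattered, and that decides the job. I'd normally reach for hybrid weighted ASTRAL, but although it outdoes unweighted ASTRAL-III in simulations with 20–60% randomly absent, it is overtaken at 80%, for no established reason. I can't lean on ASTRAL-III alone either, since with trees as bare as mine its search can skip good splits.

I'll queue Asteroid, unweighted ASTER and ASTRAL-III on the original trees and flag any groupings they keep disputing. If only one job is feasible, I'll make it Asteroid.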